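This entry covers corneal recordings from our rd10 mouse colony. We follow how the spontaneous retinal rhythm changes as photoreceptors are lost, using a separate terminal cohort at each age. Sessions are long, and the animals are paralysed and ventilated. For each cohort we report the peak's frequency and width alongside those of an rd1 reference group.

1. Induce every cohort with intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg). Urethane is convenient for long sessions, but it pulls the rd1 rhythm from 10-15 Hz, consistent with isolated retina, to 7-8 Hz, and narrows it from about 5 Hz to 1 Hz. Paralysis and ventilation do neither. Evidence is sparse, but assume rd10 is vulnerable too.
2. Omit diazepam, which nearly abolishes the rhythm. Avoid isoflurane and barbiturates, which also enhance GABA-A signalling.
3. Give 10% ketamine top-ups before the hour, on a schedule established without paralysis, because paralysis hides reflexes.
4. Secure surgical anaesthesia and ventilation before pancuronium (0.4 mg/kg intraperitoneally). Monitor heart rate continuously and supplement at any arousal.
5. Slow ventilation gradually to 60 breaths per minute on oxygen, monitoring gas exchange, to separate breathing artefacts from rd10's roughly 5 Hz peak.
6. Average five-second spectra recorded in darkness, and fit log power as background plus Gaussians. Report the mean and 2.355 standard deviations as centre and width.
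7. Never compare across anaesthetics, because drug effects would resemble strain differences.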